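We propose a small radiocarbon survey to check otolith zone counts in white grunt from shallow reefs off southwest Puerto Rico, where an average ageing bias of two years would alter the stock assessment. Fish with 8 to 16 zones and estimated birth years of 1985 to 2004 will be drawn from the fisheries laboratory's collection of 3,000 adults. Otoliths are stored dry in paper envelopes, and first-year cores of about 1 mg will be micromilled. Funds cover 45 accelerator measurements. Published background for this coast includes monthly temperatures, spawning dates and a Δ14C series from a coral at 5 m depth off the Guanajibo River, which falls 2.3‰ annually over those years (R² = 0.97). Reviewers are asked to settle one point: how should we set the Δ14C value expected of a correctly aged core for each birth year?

Reading expected values straight from the coral is tempting, but your two-year bias amounts to only 4.6‰. With an assumed scatter of 4‰ per core, 45 cores would give a standard error of 0.6‰, so random error is manageable. Dating a core a few months wrongly costs about 1‰, and your spawning dates reduce that. Fractionation is already corrected in Δ14C.

What those figures omit is any offset between the coral's water and the water your juveniles occupied. Rivers can deliver old carbon from rocks and soils. If river carbon were, for illustration, 200‰ below seawater, a contribution of just 2.3% to the dissolved inorganic carbon at the coral would produce the whole 4.6‰. Nothing you list excludes that, and the R² cannot, because a steady offset leaves the fit untouched. The offset is only a risk, but it could mimic or conceal your bias however many cores you ran.

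So you need otolith carbonate dated independently of the disputed counts. Known-age juveniles would be ideal, but your collection holds adults. Their otolith margins are dated by capture, although a milligram from an old fish could span several years. Small, fast-growing adults should offer margins covering about a year, pooled within a capture year if necessary. Spending 15 measurements there and 30 on cores gives a standard error on the difference of about 1.3‰, or 0.55 years, still adequate for detecting two years.

I would therefore set expected values from a line whose level is fixed by those 15 margins, using the coral only for the slope, and read it at the midpoint of each core's growth. Take the margins from the same reefs, with capture dates overlapping the birth years as widely as possible. I am confident this is safer than the coral alone, though less sure that adult margins perfectly represent nursery water.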